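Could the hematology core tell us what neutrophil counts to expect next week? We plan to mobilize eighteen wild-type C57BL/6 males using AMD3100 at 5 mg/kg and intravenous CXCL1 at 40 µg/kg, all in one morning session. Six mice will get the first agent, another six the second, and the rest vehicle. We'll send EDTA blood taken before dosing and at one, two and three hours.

When two drugs share a session, we look at who receives what, because an animal may cope with either and still be harmed by the pair. Injected together at your doses, these two can be rapidly fatal to normal mice. That is unexplained and not seen consistently across labs, so anyone combining them should give AMD3100 20 minutes ahead and check a few animals first.

The interaction needs both drugs in the same mouse, however, and each of yours gets one at most. Sharing a morning doesn't matter, so keep your timetable.

Expect about eight times baseline with CXCL1 and something broadly similar with AMD3100. We'll start both groups at the same dilution, and return absolute counts along with each mouse's fold change from its own baseline.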